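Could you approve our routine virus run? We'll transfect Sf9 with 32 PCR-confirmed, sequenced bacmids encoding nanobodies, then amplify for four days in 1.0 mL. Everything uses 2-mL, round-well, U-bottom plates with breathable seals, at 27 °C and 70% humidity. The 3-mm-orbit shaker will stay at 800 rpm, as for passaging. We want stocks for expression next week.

Faulty bacmids are what people generally fear, and your sequencing answers that.

However, one shaking speed is serving both before and after a treatment that makes cells bigger. Gravity pulls large particles out of suspension sooner than small ones, so success beforehand doesn't guarantee success afterward. As your virus spreads, the Sf9 will swell, and at 800 rpm they will settle. Expect irreproducible stocks, which could make good nanobodies look like poor expressers next week.

I'll approve it with one change: run growth, transfection, amplification and expression at 1,200 rpm. Experience with this plate and orbit puts the requirement about there, and 800 supplies less than half that acceleration. Resist turning it down for fear of shear. Once the cells have swollen, examine the well bottoms the moment the shaker stops, and titer a few wells alongside a flask. Look for no sediment and titers comparable with the flask, and give any weak stocks a second amplification.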